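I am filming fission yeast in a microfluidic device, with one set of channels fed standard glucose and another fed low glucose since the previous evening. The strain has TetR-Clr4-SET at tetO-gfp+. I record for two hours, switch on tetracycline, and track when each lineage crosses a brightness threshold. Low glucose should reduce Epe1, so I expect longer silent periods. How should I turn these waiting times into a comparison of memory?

Each waiting time arises from how silent the founder was, how fast its descendants divide, and how well they maintain silencing. Low glucose can change the first two. Despite lowering Epe1 and favoring boundary spreading, it can weaken this reporter's silencing while the tether is still bound. Evidence for that is sparse, but your opening frames can test it.

Image GFP-negative cells in each medium and set the off threshold at their 99th percentile. Compare the full distribution of founder intensities with silenced standard-glucose cells and an unsilenced control.

If they match, divide the final off fraction by the initial off fraction, and plot persistence against divisions as well as hours.

If low-glucose founders are brighter, report weaker initial silencing and leave inheritance unresolved. Starting both survival curves at 100% does not give them equivalent chromatin. Should a distinct dark group exist, consider sorting it beforehand, checking H3K9 methylation by ChIP, and filming it with and without tetracycline. Your conclusion would cover only that group.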